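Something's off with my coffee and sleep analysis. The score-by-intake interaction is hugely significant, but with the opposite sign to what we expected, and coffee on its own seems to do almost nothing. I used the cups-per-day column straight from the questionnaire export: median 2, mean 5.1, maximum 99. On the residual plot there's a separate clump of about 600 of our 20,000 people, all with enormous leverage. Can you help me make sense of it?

Those 99s are almost certainly a code for missing or declined answers, being read as cups. The arithmetic fits: 600 people out of 20,000 at 99 add about three cups to the mean, nearly the whole gap between your mean and median. With that much leverage, they can flatten the coffee slope and make the interaction mostly reflect how the score relates to sleep in non-responders.

Tabulate the column, confirm that the clump is the people with 99, and check the codebook. Look for other codes such as 97, 98 or negative values, including in sleep and your covariates. If 99 means missing, set it to NA. If it marks a question skipped by people who said they don't drink coffee, it should be zero. Without a codebook, ask whoever made the export.

Then rebuild any centred or standardised variables and the interaction term, and refit with robust standard errors. The mean should fall to about 2.2 and the clump should disappear. Centre both score and intake, so the coffee coefficient describes someone with an average score.

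The interaction may well vanish too. If it persists with the unexpected sign, check the score's effect alleles and which way the sleep measure runs before interpreting it.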